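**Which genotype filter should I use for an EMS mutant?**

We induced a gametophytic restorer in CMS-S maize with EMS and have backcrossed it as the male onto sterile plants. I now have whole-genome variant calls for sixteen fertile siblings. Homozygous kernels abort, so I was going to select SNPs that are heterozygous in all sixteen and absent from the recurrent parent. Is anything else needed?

**Best answer:** Lower the requirement to fourteen of sixteen. However your allele was made, spontaneous restorers keep arising at other loci, and pollen transmission selects them. Some fertile siblings may therefore correctly genotype as reference. Assuming 5% exceptions, your filter has only a 0.95^16 chance, about 44%, of keeping the causal SNP. Allowing two raises that to about 96%. The real rate is not well established, so track it in your families. Recheck discordant plants and cross them to a known CMS-S heterozygote. Normal kernels point to another restorer, while about half aborted kernels argues against your SNP.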